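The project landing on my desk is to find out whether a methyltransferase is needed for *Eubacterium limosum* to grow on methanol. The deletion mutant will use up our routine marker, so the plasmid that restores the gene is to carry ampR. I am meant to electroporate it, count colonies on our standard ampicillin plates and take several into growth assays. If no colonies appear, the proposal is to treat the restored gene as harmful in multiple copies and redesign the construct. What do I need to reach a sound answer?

Everything downstream depends on plates that let transformants grow. Empty ampicillin plates would not show that the methyltransferase is harmful, because ampR itself can fail to protect this species on them. Carbenicillin does select, and if our system behaves like ATCC 8486 with strongly expressed ampR on reinforced clostridial agar, the range will be about 15–25 µg/ml.

I will first establish selection without the methyltransferase insert, using our routine marker to bring an ampR test plasmid into the parent. I will spot that strain opposite unmarked cells on each drug at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Wider steps could hide the doses at which only marked cells grow. Then I will confirm one of those doses with equal, diluted inocula against an empty-vector strain.

Next I will transform the mutant with the ampR vector, with and without the insert, include a no-DNA plate and verify colonies by PCR. I am ordering carbenicillin now and postponing any redesign until the insert-free vector selects cleanly.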